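Anyone monitoring viruses in sewage might assume that one mutation signature per lineage is enough. Yet circulating genomes carry additional mutations, some shared with relatives, and the software accounts for these by reporting lineages that aren't there. Deeper sequencing doesn't help, but fitting individual genomes and then adding them up does. Treat a mixed thing as uniform, and its internal variety gets attributed to something else.

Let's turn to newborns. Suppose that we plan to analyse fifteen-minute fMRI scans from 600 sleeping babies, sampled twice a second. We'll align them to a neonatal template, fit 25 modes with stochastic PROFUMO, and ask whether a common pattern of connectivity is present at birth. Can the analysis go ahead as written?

What are we treating as uniform? Each broad network is our lineage, and its lone time course is our signature. Activity that doesn't follow that time course could emerge as invented connections, different in every baby. We might announce that newborns lack a common organisation.

Large adult cohorts do look much more alike, with sparser connectivity, at 100–150 modes, probably because fewer signals are merged. Whether babies will is something we must test.

So add runs at 100 and 150. Confirm that the extra modes contain real signal in individual babies as well as the group, because classic PROFUMO can prune itself to about 40, and changing version may not cure that. And here we part company with the sewage analysts: don't add the pieces back together. The new modes overlap broad networks that remain in the fit. Keep both sets, with the edges between them, and see whether agreement across babies improves.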